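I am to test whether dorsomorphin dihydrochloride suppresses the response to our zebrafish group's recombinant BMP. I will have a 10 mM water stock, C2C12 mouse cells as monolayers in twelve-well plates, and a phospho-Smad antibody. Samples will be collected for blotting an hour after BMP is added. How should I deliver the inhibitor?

Anything dosed from outside can seem ineffective if a coat keeps it from its target. Healed tadpole tails, for example, stain poorly for RNA in their central rod because wound tissue shuts reagents out. This very salt reportedly works much less well on zebrafish embryos left in their chorions, probably for lack of access, so I would strip those first.

But these are monolayers. They have no egg envelope or overlying tissue, and adding dorsomorphin to the medium is an established way to inhibit BMP signalling in such cells.

I'll dilute the stock a thousandfold into medium for 10 μM, pretreat for thirty minutes, and add BMP. The usual water-treated wells, with and without BMP, will provide the comparison.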